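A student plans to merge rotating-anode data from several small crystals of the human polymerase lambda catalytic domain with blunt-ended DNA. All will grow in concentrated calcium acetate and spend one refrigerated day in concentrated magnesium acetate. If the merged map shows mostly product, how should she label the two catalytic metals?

Merged reflections describe the average contents of the crystals at freezing. Product accumulates throughout soaking, whereas metal density records only each site's final occupants. Hence neither product nor site B identifies site A, which can remain mostly calcium, judging from refinement in just one crystal form.

Calcium scatters more than magnesium, while both calcium and sodium lengthen bonds from about 2.1 to 2.4 Å. She must therefore compare magnesium, sodium and calcium/magnesium models at A, using loose restraints. If magnesium leaves excess density and long bonds, she should include calcium with refined occupancy.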